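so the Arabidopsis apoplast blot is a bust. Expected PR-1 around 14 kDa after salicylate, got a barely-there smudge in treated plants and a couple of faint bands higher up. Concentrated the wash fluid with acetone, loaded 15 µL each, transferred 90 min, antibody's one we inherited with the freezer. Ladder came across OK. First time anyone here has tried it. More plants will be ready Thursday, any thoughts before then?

My best bet is that the smudge is PR-1 and you're losing most of it in transfer. A 14 kDa protein can pass through the membrane in 90 minutes even when the ladder looks fine. Use 0.2 µm PVDF with 20% methanol and no SDS, and wet transfer for 30 to 45 minutes at 100 V. A 15% or Tricine gel will sharpen the band. I'd ignore the faint upper bands for now.

Next is the acetone step, since overdried pellets redissolve poorly. Use four volumes at -20 °C overnight, air dry for only about five minutes and dissolve directly in reducing sample buffer. A 3 kDa spin concentrator avoids the pellet altogether. Aim for 2 to 5 µg per lane, comparing equal leaf weights. After that, I'd suspect the antibody, then weak induction.

Before Thursday, run any leftovers in duplicate. Coomassie stain one half and transfer the other onto two stacked membranes, probing both. Well-induced PR-1 is often visible by stain in wash fluid. Signal on the back membrane means overtransfer, while a nearly empty gel lane means poor recovery. An induced band that stays on the front membrane by Ponceau but barely reacts points to the antibody. Check that it's meant for Arabidopsis PR-1, try 1:500 to 1:1,000 overnight at 4 °C with fresh secondary, and replace it if that fails.

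For the new plants, spray 1 mM salicylate with 0.01% Silwet L-77 and harvest at 48 hours alongside mock controls. Run unconcentrated wash fluid and total leaf extract beside the concentrate to see where signal disappears. Freeze a few leaves at 24 hours too, so PR1 qPCR can settle induction if everything stays blank.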